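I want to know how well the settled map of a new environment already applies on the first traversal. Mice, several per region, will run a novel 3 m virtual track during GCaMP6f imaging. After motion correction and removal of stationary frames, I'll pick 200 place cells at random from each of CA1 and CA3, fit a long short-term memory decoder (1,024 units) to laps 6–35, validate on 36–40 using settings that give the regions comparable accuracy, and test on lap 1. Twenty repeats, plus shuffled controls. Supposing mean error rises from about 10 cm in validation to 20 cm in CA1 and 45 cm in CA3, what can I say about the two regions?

A decoder trained on laps 6–35 succeeds on lap 1 to the extent that the later relationship between activity and position already holds. If the regional conclusion proved wrong despite good controls, the cause would have to be something peculiar to lap 1, which validation and shuffling cannot see.

One candidate is the network itself, since settings matched on late laps might generalise differently. However, architecture, cell number and validation accuracy are shared, and repeats average out fitting luck. Tuning would have to turn a 10 cm deterioration into a 35 cm one while leaving validation untouched. It could alter the exact errors, but is unlikely to create that gap.

Another is hesitant running on the first traversal, which changes the sequences the network receives. Removing stationary frames reduces this, and both groups face the same novelty, so a large behavioural difference between groups would be needed. Nothing suggests one.

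The supported reading is that the settled map already applies substantially on the first traversal in CA1 and much less in CA3, whose representation develops more with experience. CA3 probably retains some early correspondence, since 45 cm beats the roughly 75 cm obtained by always guessing mid-track, with the shuffles providing the actual chance benchmark.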